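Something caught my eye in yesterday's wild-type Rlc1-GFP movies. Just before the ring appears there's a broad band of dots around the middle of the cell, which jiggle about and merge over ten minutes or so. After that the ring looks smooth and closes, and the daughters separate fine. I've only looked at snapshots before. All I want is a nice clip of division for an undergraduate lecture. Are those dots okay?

Yes, those dots are completely normal. They are cytokinesis nodes, clusters of myosin II and other ring proteins that form a band around the nucleus. Myosin pulls on actin filaments running between them, drawing them into a ring over about ten minutes, just as you saw. They are easy to miss in snapshots because they are faint and short-lived.

I'd keep them in the clip, since students get to watch the ring build itself. Yesterday's movies should be all you need:

1. Choose a cell that stays in focus, and crop from a few minutes before the dots appear until the daughters separate.
2. Make a maximum projection if you took z-stacks, and use one contrast setting throughout, bright enough to show the nodes.
3. Put the brightfield view alongside if you have it, since separation happens after the ring signal has gone.
4. Add a time stamp and a 5 µm scale bar in Fiji, and pick a frame rate that gives a clip of 10 to 15 seconds.
5. Save as AVI, convert to MP4 so it plays reliably in your slides, and set it to loop.

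Grayscale usually shows faint dots better than green on a lecture projector.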